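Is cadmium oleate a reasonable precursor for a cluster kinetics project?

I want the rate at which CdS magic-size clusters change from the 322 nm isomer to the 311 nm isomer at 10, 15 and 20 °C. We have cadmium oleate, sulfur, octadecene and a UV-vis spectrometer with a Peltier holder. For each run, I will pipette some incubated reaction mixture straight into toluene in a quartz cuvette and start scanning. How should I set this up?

Yes, use your oleate. It becomes a concern when clusters are precipitated and washed to make powders, because that can generate ordinary quantum dots and distort a structural analysis. Your samples go directly from the reaction mixture into the cuvette, so they never meet that step.

1. Combine cadmium oleate and elemental sulfur at a 4:1 molar ratio, with sulfur at 30 mmol/kg in octadecene. Heat under nitrogen at 180 °C for 20 minutes, shortening this if dots begin to form.

2. Hold the mixture at 60 °C until the 322 nm absorption stops rising. Look for a band roughly 10 nm wide with no broad absorption at longer wavelengths.

3. Bring the toluene to the run temperature in a capped cuvette and record a blank. Purge the compartment with dry gas if the windows fog. Keep alcohols out, since they can favor the 311 nm form.

4. Add a small aliquot, aiming for an absorbance below about 1, then mix and start the clock. Use the same dilution and handling every time, because conversion can begin as soon as the stock cools.

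5. Collect full spectra, frequently at first. At 15 °C, the half-life could be under an hour or as long as a couple of days, so let a pilot run set your schedule.

6. Follow the loss at 322 nm and the gain at 311 nm to a plateau. A steady isosbestic point supports a simple conversion between two species.

7. Try fitting A(t) = A∞ + (A₀ − A∞)exp(−kt) at 322 nm. If the residuals show no trend, report k and the half-life, ln(2)/k. Repeat at each temperature.

Experience with these clusters differs from lab to lab, so check that the spectra and rates reproduce with a second batch. Report the solvent and dilution alongside your rate constants.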